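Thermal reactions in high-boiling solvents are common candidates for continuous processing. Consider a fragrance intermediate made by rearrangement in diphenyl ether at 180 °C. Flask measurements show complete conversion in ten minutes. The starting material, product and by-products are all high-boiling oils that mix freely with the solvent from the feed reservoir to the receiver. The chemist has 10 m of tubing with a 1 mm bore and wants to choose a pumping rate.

First ask whether solids will form. When a hot organic feed generates particles such as ceria, it can plug the channel, and co-fed water that boils helps keep it clear. Here every component remains in solution, so ordinary single-phase flow is appropriate. Steam would only make the timing uncertain.

Set the flow to Q = πr²L/t, where r is inner radius, L is heated length and t is reaction time. This coil holds about 7.9 mL, giving 0.79 mL/min. Let the output stabilize, then verify conversion by chromatography.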